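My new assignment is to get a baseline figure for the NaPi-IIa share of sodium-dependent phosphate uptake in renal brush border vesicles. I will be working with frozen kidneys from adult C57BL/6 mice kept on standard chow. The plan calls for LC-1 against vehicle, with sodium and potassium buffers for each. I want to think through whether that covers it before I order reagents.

LC-1 also hits NaPi-IIb and NaPi-IIc, so I need to consider the tissue. In human kidney vesicles it blocks about 20–40 percentage points more uptake than selective BAY-767 and likely exaggerates NaPi-IIa's share. There I would order both.

These kidneys, though, come from normally fed C57BL/6 mice. NaPi-IIb/c contributes almost nothing in their vesicles, and the two inhibitors give nearly the same answer. I'll subtract potassium from sodium uptake, work out the percentage LC-1 removes relative to vehicle, and use that as my NaPi-IIa estimate. I'm ordering LC-1 alone.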